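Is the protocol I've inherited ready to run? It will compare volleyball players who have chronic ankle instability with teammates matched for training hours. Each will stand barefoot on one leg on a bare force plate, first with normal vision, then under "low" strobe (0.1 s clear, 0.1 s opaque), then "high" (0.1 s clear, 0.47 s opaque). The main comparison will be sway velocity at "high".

Unequal training could masquerade as an ankle effect, but the matching takes care of that. What stops me is that one adjustment changes both how much of the time something is withheld and how often it is interrupted. Labels based on the first can mislead whenever the second matters too.

Working it out, "low" is 50% occlusion at 5 Hz, and "high" is 82.5% at 1.75 Hz. Fast flicker might be disruptive itself, or people might abandon vision once it's obviously useless. Nobody has established which, if either. Our main comparison could sit where the groups look most alike, and we'd miss a real deficit.

So it isn't ready, because these settings aren't successive doses. Healthy sway should already have plateaued at 50%, while unstable ankles may fare worse at the faster setting. The evidence for that reversal is thin and could reflect practice, which our fixed order would also allow. I'll rename the conditions by occlusion and frequency, and give half of each group the slower one first. I'll prespecify total center-of-pressure velocity as percent change from baseline, and test the group-by-setting interaction two-sided before any pooling.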